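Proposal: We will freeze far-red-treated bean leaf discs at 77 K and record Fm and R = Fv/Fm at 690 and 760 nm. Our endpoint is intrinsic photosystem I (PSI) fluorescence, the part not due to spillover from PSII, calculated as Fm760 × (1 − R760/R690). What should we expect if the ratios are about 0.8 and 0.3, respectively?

Review: A channel shared by two emitters invites crediting one with the other's light. PSII's long tail does outlast the PSI band in leaves, so contamination is least near 750 nm and is rising again at 760 nm. That inflates spillover fractions, which require locating the Fv/Fm minimum and fitting the PSII share.

To do harm, however, the overlap needs an endpoint that distinguishes direct PSII light from spillover. Yours discards both. They vary in the same proportion during induction, so your subtraction removes their sum, however it is divided. Expect intrinsic PSI fluorescence of a little over 60% of Fm760, and measure at 760 nm as proposed.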